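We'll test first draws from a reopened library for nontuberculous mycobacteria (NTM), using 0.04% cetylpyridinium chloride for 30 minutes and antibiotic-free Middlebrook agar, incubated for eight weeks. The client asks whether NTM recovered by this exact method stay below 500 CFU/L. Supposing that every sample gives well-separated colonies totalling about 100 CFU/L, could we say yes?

Missing slow growers is the usual fear, but eight weeks is a generous incubation. You are also naming a whole total after one component, which overstates it if others contribute. Estimates of metal bound to peptide aggregates can run high like this, probably because accumulated salt is counted too.

Other bacteria may well survive your treatment. In stagnant, high-background water, under 10% of isolates may be NTM, compared with 75% or more at cleaner taps. Heterotrophic counts warn of that, and high qPCR doesn't exclude it.

To mislead your client, though, those extra colonies would have to push the result over the limit, and your total is already well below it. Whether all of your colonies are NTM or hardly any, recovered NTM cannot exceed about 100 CFU/L. So yes: report the presumptive counts as usual, and state that recovery by the specified method is below 500 CFU/L.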